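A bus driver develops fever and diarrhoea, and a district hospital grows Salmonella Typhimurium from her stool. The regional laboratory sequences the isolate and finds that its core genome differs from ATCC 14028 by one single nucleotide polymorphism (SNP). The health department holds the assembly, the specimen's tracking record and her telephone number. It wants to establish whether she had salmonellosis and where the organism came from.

Consider how this genome could reach the sequencer. A stock could enter her culture through contamination or mix-up. It could infect her through laboratory exposure. Or a descendant living in food, animals or the environment could infect her.

The first two routes yield small distances, since stocks commonly differ by a few SNPs. One might expect the third to yield large distances, yet field isolates of this lineage often match stocks exactly. Repeated escape followed by early extinction could explain this, although that is an inference. All three routes predict the observed match, so all three stay open. The method follows from where their predictions differ.

1. Contamination requires opportunity. Ask both laboratories which controls they use and when. Absence of the strain makes contamination unlikely, while simultaneous manual handling supports it.

2. History can add DNA that core comparisons ignore. Compare her whole assembly with the reference and related isolates, excluding contaminating DNA and sequencing controls. Engineered markers indicate laboratory origin. New natural plasmids or prophages favour time outside, but only about a tenth of field genomes have them. Finding neither decides nothing.

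3. Circulation predicts recovery by independent laboratories that do not use the strain. Review related isolates' sources, dates and places, and verify them with submitters. This check must also precede extending the argument to other strains, for which evidence is sparse.

4. Infection requires exposure. Ask about food, animals, laboratory work, practical classes, household contacts and biological waste transport. The third route needs no laboratory link.

5. Infection puts the organism in the patient. Reculture her stool or, better, test a fresh specimen independently. Resequencing would simply reproduce any earlier contamination.

These observations give no numerical probability for her isolate. Unless independent evidence indicates contamination, she remains a provisional case. Report a lineage known from both stocks and real infections, with the source unresolved. Since separate routes yield identical core genomes, similarity alone cannot link her to another patient.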